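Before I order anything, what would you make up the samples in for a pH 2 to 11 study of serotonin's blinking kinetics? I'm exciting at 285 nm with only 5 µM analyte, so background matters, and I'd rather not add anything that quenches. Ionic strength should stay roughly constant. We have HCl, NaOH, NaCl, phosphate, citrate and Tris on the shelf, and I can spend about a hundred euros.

I'd use a dilute buffer suited to each pH range, with NaCl added to bring every sample to 50 mM ionic strength. Buy analytical grade sodium acetate and boric acid, which should fit your budget and are essentially transparent at 285 nm.

1. For pH 2 and 3, use 5 mM phosphate, adjusted with HCl.
2. For pH 4 to 5.5, use 5 mM acetate.
3. For pH 6 to 8, use 5 mM phosphate.
4. For pH 8.5 to 10, use 5 mM borate.
5. For pH 11, use 5 mM phosphate adjusted with fresh NaOH, capped to keep out CO2.

Calculate the NaCl separately for each, counting the buffer ions and any acid or base used for adjustment. Chloride is a negligible quencher of indole fluorescence at this level. Phosphate and acetate can quench by proton transfer, but only weakly at 5 mM. Long-lived dark states are more sensitive, so repeat one point per buffer at 2 and 10 mM, and extrapolate to zero buffer if the rates shift without a new phase appearing.

I'd keep buffer even at the extremes. In unbuffered acid, tryptophan brightens over microseconds, probably through light-driven proton exchange, which masks its triplet. Serotonin lacks the carboxyl group thought responsible and may not do this, but if you see a rise, check whether adding up to 40 mM Tris at the same pH removes it.

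If you want the same ingredients throughout, mix acetate, phosphate and borate at 2 mM each and titrate portions. If you'd rather buy nothing, citrate covers pH 3 to 6 and Tris covers 7.5 to 9, but both can react with photogenerated radicals and alter the blinking, and you'd have little buffering near pH 10.

Use ultrapure water and quartz, store the buffers in clean glass because plastics can leach UV fluorophores, and run a blank of each. The water Raman band falls near 316 nm, so collect above about 325 nm. Keep temperature and air saturation consistent, since oxygen quenches the triplet.

Serotonin oxidises quickly in base, so make a fresh 1 mM stock, keep it cold and dark, and dilute it just before each run. Expect real dimming at both extremes, from proton quenching in acid and deprotonation of the hydroxyl group above about pH 10.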